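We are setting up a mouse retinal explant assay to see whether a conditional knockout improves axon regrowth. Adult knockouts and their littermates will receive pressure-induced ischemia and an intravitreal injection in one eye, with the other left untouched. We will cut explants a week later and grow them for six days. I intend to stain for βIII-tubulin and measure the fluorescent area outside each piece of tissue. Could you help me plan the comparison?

Add GFAP and a nuclear stain before committing to area. In adult rat explants grown serum-free on laminin, ischemia plus injection increases glial outgrowth, and some of those glia express βIII-tubulin, so area scores them as axons. That is established for rats, and your mice need their own check.

Co-stain explants from several retinas for each genotype and eye condition, with single-stain controls for bleed-through. Measure tubulin area twice, first in full and then without glial signal. For the second measurement, treat tubulin-positive cell bodies and overlaps you cannot resolve as possibly glial, but keep axons you can trace across glia. This shows whether glia may be contaminating the measurement, though not what brought them out.

Keep area if that signal is negligible in every group and removing it leaves your group differences unchanged. Otherwise, switch to counting, which is an accepted working method although it has not been tested directly against area. With the groups concealed, go around each explant and count tubulin-positive, GFAP-negative fibers passing 200 µm from its edge, following each one individually where it lies along glia.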